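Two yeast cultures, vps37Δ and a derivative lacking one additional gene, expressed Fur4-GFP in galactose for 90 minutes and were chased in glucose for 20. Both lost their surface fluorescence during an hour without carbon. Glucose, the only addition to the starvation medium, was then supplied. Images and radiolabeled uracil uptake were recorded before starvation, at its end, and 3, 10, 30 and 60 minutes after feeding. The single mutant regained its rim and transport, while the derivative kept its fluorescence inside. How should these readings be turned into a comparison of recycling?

Normalize each strain's uptake to its own pre-starvation value, and read the weaker recovery as reduced recycling. This follows from how the counts arise.

At a fixed uracil concentration, background-corrected uptake per cell is approximately U(t) = a × S(t), where S is the number of surface permeases and a is the transport activity of each. The surface pool changes according to dS/dt = new delivery + r × E − k × S. Here E is the internal pool available for return, r is the recycling rate constant, and k is the internalization rate constant.

The glucose chase represses the promoter and gives permease already made time to reach the surface, so new delivery is small. Starvation then brings S close to zero. The early rise after feeding therefore comes mainly from r × E.

That rise would misrepresent a strain's ability to recycle if cycloheximide had been used to stop synthesis, because the drug makes Fur4 return undetectable even in vps37Δ. These cultures received only glucose, so the concern does not apply and the data can be analyzed as they stand.

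1. Subtract background from each uptake reading and adjust for the amount of cells sampled.
2. Calculate R(t) = 100 × U(t) / U(before starvation). If a is similar in the two fed states, it cancels, leaving the percentage of the original surface pool restored.
3. Plot R at 3, 10, 30 and 60 minutes for both strains, with the end-of-starvation value as the starting point.
4. Confirm that rising uptake accompanies a returning rim. The recovering vps37Δ culture supplies the positive control.
5. Compare the early rise and the final recovery across independent cultures.

The derivative internalized Fur4 and still contains the fluorescent cargo, yet fails to restore it to the surface. The additional deletion therefore reduces Fur4 recycling in this background, although these measurements do not identify the step affected.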